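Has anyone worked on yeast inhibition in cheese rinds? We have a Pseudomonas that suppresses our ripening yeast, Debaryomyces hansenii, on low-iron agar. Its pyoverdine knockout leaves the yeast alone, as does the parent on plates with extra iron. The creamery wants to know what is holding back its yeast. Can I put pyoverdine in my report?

Not yet. The knockout and the iron both disable one pathway, and a different antimicrobial can disappear along with it. Purify the pyoverdine, verify it by HPLC and test it on your yeast and agar at the levels your isolate makes, with iron-loaded and solvent controls. Also look for low-iron media giving plenty of pyoverdine but inactive extracts, which would suggest it is insufficient. Siderophores often are responsible, but name yours only if realistic doses match the inhibition and the activity purifies with it. Until then, report only that inhibition depends on the pathway.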